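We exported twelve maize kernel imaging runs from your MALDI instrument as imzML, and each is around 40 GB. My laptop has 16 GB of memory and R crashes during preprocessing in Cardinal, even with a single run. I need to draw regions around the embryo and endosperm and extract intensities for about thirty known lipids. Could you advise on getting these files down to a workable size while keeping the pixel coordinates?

I'd reduce each run to your thirty lipids while the spectra stay on disk, then draw regions on the result. Thirty intensities across 100,000 pixels take only about 24 MB, and Cardinal keeps the coordinates. The crashes most likely come from holding full processed spectra in memory or running parallel workers.

1. Update Cardinal, put each imzML and its matching ibd file together on an SSD, and open one with readMSIData(). Avoid as.matrix() on the full dataset, which loads everything.

2. Use setCardinalBPPARAM(BiocParallel::SerialParam()) to run one worker, and setCardinalNChunks(200) to keep each chunk small.

3. Check your targets against the mean spectrum of a few thousand pixels covering both tissues. Make a sorted list of the observed masses, including relevant sodium and potassium adducts and any internal standard.

4. If you want total ion current normalisation, queue normalize(method="tic") before extraction, so that it uses the whole spectrum.

5. Queue peakPick() with your list as ref, set tolerance and units, then call process(). Start around 10 ppm for high-resolution data or 0.1 to 0.2 Da for axial TOF, adjusting to the peak widths. Arguments vary between versions, so check the help page and try a few hundred pixels first.

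6. Save with writeMSIData(), then loop through the remaining runs with identical settings, clearing memory between them. Keep the originals.

7. Draw regions with selectROI(). A strong triacylglycerol image usually outlines the oil-rich embryo well, but check it against the optical scan. Export coord(), region labels and intensities together as a CSV.

If R still crashes, pyimzML in Python can read one spectrum at a time with its coordinates and lets you sum your thirty windows using very little memory. If you may want other lipids later, ask us about a centroided export of just the tissue pixels, which is usually far smaller than profile data.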